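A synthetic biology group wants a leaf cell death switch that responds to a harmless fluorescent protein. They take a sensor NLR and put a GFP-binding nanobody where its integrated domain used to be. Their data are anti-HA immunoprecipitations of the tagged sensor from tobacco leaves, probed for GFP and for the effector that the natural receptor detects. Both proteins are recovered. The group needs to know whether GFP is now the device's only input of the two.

Consider how a band arises. A protein reaches the eluate if some chain of contacts links it to the bait throughout the washes. Three routes are available: the nanobody, the remaining receptor (directly or through plant proteins), and nonspecific sticking. The blot merges them, and none necessarily causes signaling.

Replacing a domain leaves the second route largely intact. The natural effector could therefore be recovered by a device that responds only to GFP. An unrelated protein tests the third route but cannot separate the first two. The procedure follows from this.

1. To expose the second route, remove the first. Join the regions flanking the nanobody, and include this construct from the start.
2. Because recovery depends on abundance, run pilot input blots and adjust Agrobacterium densities until the prey proteins accumulate similarly. Dilution alone cannot show where a protein attaches.
3. Because lanes must be comparable, test the natural, nanobody and deleted receptors against both proteins together.
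4. To isolate the first route, test the purified nanobody with each protein by calorimetry or analytical gel filtration.
5. To assess the third, add a stable protein verified not to bind in vitro. A GFP interface mutant needs that verification too, since broad contacts can survive several substitutions.
6. Because attachment does not establish signaling, score cell death separately with the helper NLR. Omit the trigger and the helper in turn, and try another helper allele if the device fires by itself.

The last step answers the group's question, and the deletion explains their blot. An effector that accompanies the deleted receptor, without nanobody binding or activation of the device, is a passenger. GFP counts as an input if it triggers death, with direct binding and a nanobody-dependent band supporting the intended mechanism.

Evidence for the second route is qualitative and limited to a couple of transiently expressed rice receptors. Only the deletion lane can show whether it operates here.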